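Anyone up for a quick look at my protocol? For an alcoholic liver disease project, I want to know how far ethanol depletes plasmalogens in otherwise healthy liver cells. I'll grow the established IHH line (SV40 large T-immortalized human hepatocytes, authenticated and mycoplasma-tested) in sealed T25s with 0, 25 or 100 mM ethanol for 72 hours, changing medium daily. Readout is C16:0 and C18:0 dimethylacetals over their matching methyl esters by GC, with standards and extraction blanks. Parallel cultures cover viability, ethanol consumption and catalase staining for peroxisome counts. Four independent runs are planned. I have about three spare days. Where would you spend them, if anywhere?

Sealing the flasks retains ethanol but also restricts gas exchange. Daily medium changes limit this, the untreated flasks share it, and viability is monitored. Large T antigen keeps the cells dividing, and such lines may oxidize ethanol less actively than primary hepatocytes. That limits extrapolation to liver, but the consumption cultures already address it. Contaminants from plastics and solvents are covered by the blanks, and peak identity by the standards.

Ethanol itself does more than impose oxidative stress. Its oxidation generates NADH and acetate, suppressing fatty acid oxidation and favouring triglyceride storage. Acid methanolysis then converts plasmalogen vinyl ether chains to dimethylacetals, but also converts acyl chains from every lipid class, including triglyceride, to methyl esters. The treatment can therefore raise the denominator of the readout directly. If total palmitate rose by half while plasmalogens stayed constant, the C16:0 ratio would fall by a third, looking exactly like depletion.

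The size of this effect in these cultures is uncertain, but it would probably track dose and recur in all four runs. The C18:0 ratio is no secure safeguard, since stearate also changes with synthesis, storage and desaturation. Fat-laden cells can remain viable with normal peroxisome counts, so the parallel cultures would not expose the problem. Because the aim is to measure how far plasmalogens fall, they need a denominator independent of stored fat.

Adding an internal standard and also reporting dimethylacetals per milligram of protein would supply one without using the spare days.

What about the numerator? Depletion from healthy cells presupposes a normal pool at the start. Authentication shows identity, catalase staining shows import of one enzyme, and the 0 mM flasks would share any defect of the line. The assumption is untested, and no amount of thought will say whether it holds.

What is known only from measurement is that IHH cells can be markedly deficient in plasmalogens despite punctate catalase. They can lack PEX7, which carries an enzyme of ether lipid synthesis into peroxisomes. The evidence across stocks is thin, but such a defect would invalidate all four runs.

The three days should go to running untreated IHH cells beside control skin fibroblasts, three flasks each, through the planned GC method. HepG2 is no substitute for that reference, as it too can prove very low. Start the ethanol runs if the IHH ratios are comparable, and change to cells with verified plasmalogen levels if they are far lower.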